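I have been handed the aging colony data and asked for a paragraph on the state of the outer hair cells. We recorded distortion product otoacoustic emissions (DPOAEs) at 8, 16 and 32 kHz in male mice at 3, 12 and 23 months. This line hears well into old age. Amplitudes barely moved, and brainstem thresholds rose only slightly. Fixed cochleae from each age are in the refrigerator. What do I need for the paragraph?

I should count the cells before describing them. Old mice that hear well can produce almost youthful emissions with roughly half to three quarters of their outer hair cells gone at the nominally matching place. Those figures rest on males of one strain, so only our tissue can give me ours. The brainstem thresholds offer little reassurance either.

I will stain whole mounts from all three ages with phalloidin and anti-myosin VI. Coverage matters most, because loss can start apically while the base looks intact. I will sample from apex to base, record distances, and include the 8, 16 and 32 kHz places.

I will tally inner and outer cells separately per 100 micrometers, adding fields where loss is patchy. Percent survival is 100 × old density / mean young density at that place in our line.

If counts and amplitudes disagree, I will recheck the map and adjacent fields, then keep any low counts that hold up. Until then, my draft says: "Amplitudes were maintained at the levels tested. Survival was not assessed, and substantial outer hair cell loss remains possible."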